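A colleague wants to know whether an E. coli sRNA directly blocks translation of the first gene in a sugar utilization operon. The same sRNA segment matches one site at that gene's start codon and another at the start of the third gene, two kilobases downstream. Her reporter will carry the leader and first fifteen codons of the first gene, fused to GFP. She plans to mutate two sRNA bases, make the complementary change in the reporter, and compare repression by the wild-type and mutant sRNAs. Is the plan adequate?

Yes, it is. Two matches to one sRNA segment deserve attention when both could affect the same readout. For one OxyS mutant overexpressed from a plasmid, a nusG translational reporter needs compensatory changes at two nearby sites before specificity switches, and either change alone gives a misleading failure.

Here, however, the second match belongs to another gene and lies far outside the cloned fragment. It cannot contribute to repression of this fusion, and the construct contains no copy of it to repair. A single compensated site is the right design for her question about the first gene.

She should assay the original and compensated fusions with empty vector, wild-type sRNA and mutant sRNA, and confirm that the mutant RNA accumulates. For each fusion, fold repression is its fluorescence with empty vector divided by its fluorescence with the sRNA, which allows for any change in basal expression. If the original responds only to wild-type and the compensated version only to the mutant, she has shown direct pairing. She should order the primers as planned.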